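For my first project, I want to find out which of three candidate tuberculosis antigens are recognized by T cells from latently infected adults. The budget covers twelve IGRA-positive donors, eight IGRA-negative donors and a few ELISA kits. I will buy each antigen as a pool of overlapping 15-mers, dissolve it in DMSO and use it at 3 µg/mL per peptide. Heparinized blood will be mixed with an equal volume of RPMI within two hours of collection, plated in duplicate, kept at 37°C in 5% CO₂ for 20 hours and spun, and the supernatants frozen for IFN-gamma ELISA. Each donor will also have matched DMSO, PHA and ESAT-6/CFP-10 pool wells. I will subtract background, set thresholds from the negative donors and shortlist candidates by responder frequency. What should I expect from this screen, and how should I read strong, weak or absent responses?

I should expect strong PHA responses in nearly everyone, ESAT-6/CFP-10 responses in most IGRA-positive donors, and smaller, patchier responses to the candidates. A millilitre of blood holds roughly a million T cells, so if one in ten thousand recognizes an antigen, each 100 µL contributes about ten responding cells. That could plausibly give tens of pg/mL of IFN-gamma, which is measurable, while a tenfold rarer response would probably disappear into background.

The handling gives me little reason to worry. Two hours to plating, twofold dilution and 20 hours of culture all suit an effector memory response. With pool stocks around 0.5 to 1 mg/mL per peptide, final DMSO would be 0.3 to 0.6%, which is usually tolerable overnight and is matched in my background wells. Stimulation by contaminants or cross-reactivity with BCG and environmental mycobacteria is possible, but should show in the negative donors too. Twenty donors with six conditions in duplicate make 240 wells, so three or four ELISA plates will cover samples and standards.

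Donor numbers set the real limit. Six responders out of twelve is compatible with a true frequency of roughly 25 to 75%, and eight negatives give only a rough threshold. I can probably separate a commonly recognized antigen from a rarely recognized one, but seven responders against five is a tie.

I will run the screen as planned. Strong responses in several positive donors, with quiet negatives, will earn a place on the shortlist, without implying protection. Similar responses in both groups will suggest recognition unrelated to latent infection. Weak responses will count as tentative when both duplicates clear the threshold. An absent response with working controls will mean no detectable overnight IFN-gamma in that donor, leaving rare cells and other cytokines open, while one with failed positive controls will be uninterpretable.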